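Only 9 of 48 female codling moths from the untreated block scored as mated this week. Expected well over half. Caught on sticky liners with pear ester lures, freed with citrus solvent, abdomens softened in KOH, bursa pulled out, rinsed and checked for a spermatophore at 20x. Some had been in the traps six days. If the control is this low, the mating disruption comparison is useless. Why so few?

I'd suspect the KOH first, because it can digest spermatophores until mated females look empty.

1. Dissect 20 fresh control females, half your usual way and half in water or saline, soaking dry abdomens overnight in the fridge with a drop of detergent. Then put a few confirmed spermatophores through your KOH step to see whether they survive.
2. Slit any saved bursae at 40x, since collapsed spermatophores are easily missed through the wall, especially in dried moths. Emptying traps every two or three days helps.
3. If fresh, opened bursae are also empty, the low rate is probably real. Check for an early flight, dusks below about 15°C or pheromone drift from the treated block, and sample for two more weeks.

If the method proves responsible, resample both blocks, because the treated figures will also be too low.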